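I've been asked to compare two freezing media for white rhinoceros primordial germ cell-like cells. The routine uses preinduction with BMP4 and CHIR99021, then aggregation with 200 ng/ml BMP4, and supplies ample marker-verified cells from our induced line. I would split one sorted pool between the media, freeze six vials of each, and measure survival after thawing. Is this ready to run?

I notice that one factor is given twice. A system that is already supplied gains little from more, just as maltose-binding protein from mammalian cells can ignore maltose, probably because a host molecule already fills its pocket. Here, preinduction may provide enough BMP, and the second dose can even suppress induction in some lines. BMP4-free aggregates might outperform ours, and would make an unsound negative control.

To mislead me, though, that would have to affect my two groups differently or leave me short of cells. Both groups come from one ample pool, divided after induction is over. Whatever the second dose does, it does to both, and I am asking only which medium better preserves our routine cells. I'll keep 200 ng/ml, mix the pool well, and freeze the vials as planned.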